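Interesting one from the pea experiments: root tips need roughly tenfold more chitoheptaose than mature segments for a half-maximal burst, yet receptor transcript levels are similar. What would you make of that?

I wouldn't read it as a difference in receptor affinity yet. Similar transcript levels say little about how much receptor reaches the cell surface, and the half-maximal dose also depends on ligand access and downstream amplification. My first bet is that less intact chitoheptaose reaches the responsive cells in tips.

These are the possibilities I would consider, in order:

- Pea tips carry abundant border cells and mucilage, along with secreted chitinases that may cut the heptamer into less active fragments within minutes. Mature segments also have two cut ends for entry, against one for tips.
- Tips may have less surface receptor or co-receptor, or weaker coupling to the oxidase, so that more receptors must be occupied to give the same response.
- Tips differ in peroxidase and antioxidant activity, which could swallow small bursts and shift the apparent curve.

First check that both curves reach a plateau, and fit each with its own maximum. Then compare untouched tips, tips gently rinsed free of border cells and mucilage, and mature segments, all rested equally after cutting. Use half-log steps from 1 nM to 10 µM, extending higher if needed, and include a flg22 series if your cultivar responds. Rinse again shortly before the assay, because the mucilage is replaced. If washing closes the gap, the surface material is responsible. A similar shift with flg22 suggests a general difference in access, signalling or detection.

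Rinsed tissue can keep secreting chitinases, so also run both curves with the inhibitor acetazolamide at 1 mM, for 30 minutes beforehand and throughout exposure. A narrower gap points to degradation. Match solvent and pH, and check for side effects with flg22, since it also inhibits carbonic anhydrases. It only partly protects chitooctaose on Medicago roots, so confirm that it protects your heptamer on pea.

To test for ligand loss, incubate a just-submaximal dose with tips for 15 to 30 minutes, boil the liquid and assay it on mature segments. Compare it with ligand incubated alone, and with tip liquid given ligand after boiling. Larger fragments remain active, so ideally follow the heptamer by MALDI-TOF too, with and without inhibitor.

If none of these experiments explains it, measure MAPK phosphorylation across the same doses. Equal sensitivity there points to ROS production or detection, whereas the same tenfold shift makes receptor and co-receptor protein worth measuring. Keep tip length fixed, since a few extra millimetres of differentiated tissue could dominate the signal.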